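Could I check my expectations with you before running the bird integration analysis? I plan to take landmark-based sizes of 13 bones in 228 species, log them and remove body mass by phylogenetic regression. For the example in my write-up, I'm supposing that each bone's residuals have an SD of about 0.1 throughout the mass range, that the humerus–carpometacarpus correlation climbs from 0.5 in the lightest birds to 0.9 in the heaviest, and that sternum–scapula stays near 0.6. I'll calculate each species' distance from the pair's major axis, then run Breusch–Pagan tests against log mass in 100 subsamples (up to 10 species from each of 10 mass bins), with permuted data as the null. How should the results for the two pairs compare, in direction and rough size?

Suppose we got the wrong answer while the permutations looked perfect. Shuffling tells us whether scatter depends on mass, but cannot tell us why, so the hidden step would be translating scatter into correlation. For two bones with equal SD s, the major axis lies at 45 degrees and the variance perpendicular to it is s²(1 − r). A change in s could therefore masquerade as a change in integration.

How much would we need? Moving r from 0.5 to 0.9 cuts that variance fivefold, which would otherwise require the bones' SD to fall by a factor of about 2.2. We have stipulated 0.1 throughout, so this explanation is excluded. Greater variability in heavy birds would actually work against the trend, and a general change would also show up in sternum–scapula.

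Now we put in the numbers. For humerus–carpometacarpus, perpendicular variance falls from 0.005 to 0.001, so the SD falls from about 0.071 to 0.032. For sternum–scapula, variance stays near 0.004 and the SD near 0.063. Could subsampling hide that contrast? With close to 100 species spread over the mass range and a steady trend, mass should explain roughly 6–8% of the variation in squared distances. That is usually detectable, though sparse end bins would weaken it, and the overlapping subsamples are not independent confirmations.

We should therefore see wing-pair scatter shrink by a little over half from the lightest to the heaviest birds, with Breusch–Pagan statistics of roughly 5–10 that exceed the permuted threshold in most, but not all, subsamples. Sternum–scapula should stay flat and resemble the null, whose statistic averages about 1. Since the statistic has no sign, we report the negative slope of squared distance on mass alongside it. In this example, that pattern correctly indicates tighter wing integration in heavier birds.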